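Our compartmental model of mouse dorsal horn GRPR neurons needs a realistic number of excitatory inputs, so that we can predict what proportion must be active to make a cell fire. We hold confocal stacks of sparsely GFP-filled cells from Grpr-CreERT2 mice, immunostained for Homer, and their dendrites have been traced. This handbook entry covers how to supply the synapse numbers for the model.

1. Set aside the Homer counts. Many excitatory synapses on GRPR neurons barely stain, despite bright neighbours and normal Homer1 mRNA, so the model would receive too few inputs.
2. Co-inject new mice with Cre-dependent PSD95-tagRFP and GFP AAVs, then give tamoxifen. This labels synapses independently of Homer.
3. Reconstruct sparse, doubly labelled cells and count tagRFP puncta in spines and shafts, because totals require whole dendritic trees.
4. Before modelling, confirm that puncta face glutamatergic boutons and compare spine density with fill-only controls, because extra PSD95 can alter synapses. The tag may still miss some.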